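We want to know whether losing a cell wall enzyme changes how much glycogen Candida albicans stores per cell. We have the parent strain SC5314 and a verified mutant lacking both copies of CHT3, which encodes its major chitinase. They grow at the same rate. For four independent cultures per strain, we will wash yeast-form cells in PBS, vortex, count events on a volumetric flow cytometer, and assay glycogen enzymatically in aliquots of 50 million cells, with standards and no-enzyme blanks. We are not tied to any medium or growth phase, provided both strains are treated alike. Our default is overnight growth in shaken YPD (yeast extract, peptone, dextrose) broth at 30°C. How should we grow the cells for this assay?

The quantity required is glycogen per cell, which is the glycogen in an aliquot divided by the number of cells it contains. Both terms must mean the same thing in the two strains.

Glycogen changes with glucose depletion and growth phase. Equal growth rates, matched inocula and a common harvest time should keep the strains comparable, while YPD at 30°C favours the yeast form. A brief PBS wash removes medium glucose, and the no-enzyme blanks account for what remains.

The deletion, however, does more than potentially alter carbon storage. Cht3 digests chitin at the septum so that mother and daughter can part after division. Cells lacking it are expected to remain in chains or clusters, even while growing at a normal rate. PBS and vortexing can disperse loosely adhering cells, but cannot be relied upon to break a shared wall.

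A flow cytometer records each joined group as one event. If mutant events averaged three cells and parent events averaged 1.2, aliquots of 50 million events would contain 150 million and 60 million cells. The mutant would appear to store 2.5 times as much glycogen with no true difference. Replicates, standards and blanks would all leave this error intact, and gating on single cells would miscount an aliquot that still contained the clusters.

The next question is whether growth conditions could remove the problem. Stationary phase reduces budding, but need not release cells whose septa were never digested. Another medium might alter clustering, but none can be assumed to replace the missing enzyme. Sonication could break some cells along with the connections, and adding chitinase would introduce a wall treatment needing its own validation. Dry mass avoids counting but answers a different question. The correction therefore belongs in the cell count.

Grow both strains overnight in shaken YPD at 30°C as planned, but do not treat events as cells. For every culture, examine the suspension used for cytometry under the microscope, with calcofluor white to show septa, and count the cell bodies in a few hundred objects, including singles and applying one rule for buds. Multiply the event concentration by that culture's mean cells per object, and use the corrected value to dispense 50 million cells.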